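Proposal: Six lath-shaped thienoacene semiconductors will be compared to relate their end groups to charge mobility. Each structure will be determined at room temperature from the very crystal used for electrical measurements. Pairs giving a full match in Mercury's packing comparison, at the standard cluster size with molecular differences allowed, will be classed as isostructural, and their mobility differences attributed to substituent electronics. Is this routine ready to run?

Review: One might fear that device and structure represent different polymorphs, but using the same crystal rules that out.

My reservation is that a small neighbourhood stands in for an extended solid. In a layered object, the nearest units may all belong to one slab, so sampling them reveals nothing about how slabs join.

Mercury's 15 molecules can behave this way for elongated compounds, and I suspect they could for these laths. Differently stacked crystals would then be classed together, and any contribution of stacking assigned to electronics.

Please revise before starting. Compare 30 molecules where feasible, and no fewer than 20, beginning at 20% and 20°, and check that the cluster extends outside one double layer. Add XPac on the fused core, examining the construct itself, because its 3-D verdict can rest on alternate molecules. Reserve the isostructural class for pairs whose construct takes in every molecule and whose expanded cluster matches throughout.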